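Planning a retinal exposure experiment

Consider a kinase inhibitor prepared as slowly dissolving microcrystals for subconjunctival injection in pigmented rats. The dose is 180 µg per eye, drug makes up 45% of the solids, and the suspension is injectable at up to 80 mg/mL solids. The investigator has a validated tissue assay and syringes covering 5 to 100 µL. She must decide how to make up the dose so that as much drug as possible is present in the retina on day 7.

Choose the smallest reproducible volume. Although a large bleb covers more sclera, it may also lose more drug to conjunctival blood vessels, lymphatics and reflux. When volumes differ 20- to 100-fold, provisionally expect the smaller to give 3- to 20-fold higher levels.

The minimum volume is dose/(drug fraction × maximum solids concentration), which here is 5 µL. Verify the dose leaving the needle, inject posteriorly, and record reflux.

Because the evidence is sparse, check the choice against 100 µL, changing only the saline. For 80% power at two-sided 5% significance, allow 1 + 16(s/ln R)² rats per group, where s is the pilot standard deviation of natural-log concentrations and R is the fold difference sought. Set assay sensitivity for the dilute group, include active metabolites, and separate retina from pigmented tissues. Early and late injection-site assays help distinguish immediate loss from faster clearance.

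No optimal volume is established, and the advantage may not extend to solutions, early peaks, polymer-controlled release or other routes.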